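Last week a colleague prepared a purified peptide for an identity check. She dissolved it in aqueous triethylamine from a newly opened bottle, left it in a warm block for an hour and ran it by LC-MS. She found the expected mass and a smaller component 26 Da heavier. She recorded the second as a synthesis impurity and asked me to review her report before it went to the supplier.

The complaint is premature. Even new triethylamine can carry acetaldehyde, which condenses with peptide N-termini and adds 26.016 Da. Trimethylamine and tripropylamine likewise give additions of 12 and 40 Da through their own aldehydes. She should mix n-propylamine into the triethylamine solution at 7–9 mol% of the triethylamine, wait 20 minutes at room temperature and then add fresh peptide. This remedy has had limited testing, so she should also run untreated and amine-free preparations. If only the untreated one shows the extra component, her reagent made it.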